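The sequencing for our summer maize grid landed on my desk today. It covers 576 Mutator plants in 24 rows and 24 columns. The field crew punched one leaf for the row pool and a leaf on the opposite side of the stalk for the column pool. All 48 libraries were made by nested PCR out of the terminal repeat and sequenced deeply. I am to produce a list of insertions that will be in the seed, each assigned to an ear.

My first instinct is to demand both junctions and a heterozygote's worth of reads. But each junction has its own repeat variant and flank, and efficiency differences compound. At 90% relative efficiency, 40 cycles leave under 2% of the yield. I could lose something like a quarter of real sites to the two-end rule, and counts will say little about genotype.

What should repeat is the same junction in two pools. Opposite leaves also mean that a somatic sector should reach only one axis. So I will do this:

1. I will validate the transposon bases beyond the primer, shift reverse-read starts eight bases left for the nine-base duplication, and sum both ends, even if one is zero.
2. I will scale counts by the mean pool total over each pool's total, and set a low floor from unrelated pools.
3. I will call sites above that floor in exactly one row and one column, tolerating unequal counts.

Then I will measure our own end bias and test progeny, deliberately including faint and one-ended calls.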